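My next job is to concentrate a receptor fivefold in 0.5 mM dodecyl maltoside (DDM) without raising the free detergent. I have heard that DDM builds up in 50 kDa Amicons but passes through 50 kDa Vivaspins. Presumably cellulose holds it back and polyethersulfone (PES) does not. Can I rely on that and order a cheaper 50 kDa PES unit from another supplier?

The difference is real: protein-free DDM at this concentration roughly triples in the Amicon and stays level in the Vivaspin. The membrane is the likely cause, but the manufacturers differ too, so pore size or device design could be responsible. I therefore cannot count on the PES label. Another brand would first need a buffer-only spin under my conditions, with feed and retentate assayed.

I will order the 50 kDa Vivaspin, check that it retains the receptor, and measure DDM once in the real concentrate, since protein or lipid may change retention.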